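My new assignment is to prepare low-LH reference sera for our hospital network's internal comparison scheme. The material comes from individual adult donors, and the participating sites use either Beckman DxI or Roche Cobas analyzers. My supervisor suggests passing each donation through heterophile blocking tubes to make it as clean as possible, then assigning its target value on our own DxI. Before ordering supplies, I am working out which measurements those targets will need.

The cleanup could itself spoil my targets. Most blocked sera should read nearly as before on the DxI, yet a fair minority may show two to forty times their original LH, with no matching movement on Cobas. I could end up failing Roche sites for correct answers.

I will assign platform-specific targets to untreated material. Little is known about this effect in healthy donors, so before accepting any blocked donation, I will compare it with its untreated portion on both analyzers. A DxI-only jump disqualifies that preparation, however stable the others look.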